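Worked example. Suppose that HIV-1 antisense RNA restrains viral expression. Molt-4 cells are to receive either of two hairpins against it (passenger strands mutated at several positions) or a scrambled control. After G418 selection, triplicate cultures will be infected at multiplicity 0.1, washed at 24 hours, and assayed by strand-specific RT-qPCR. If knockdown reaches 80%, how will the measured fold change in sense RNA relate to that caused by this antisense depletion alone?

The obvious reading is that removing 80% of the antisense RNA relieves some restraint, so sense RNA rises relative to the scrambled control, and the measured fold change reports that relief.

What could undo this is the other strand of each hairpin. Because the guide is complementary to the antisense transcript, an unmodified passenger would be complementary to viral sense RNA. If loaded into Argonaute, it could cut that RNA, shrinking or even reversing the rise.

Efficient cleavage, however, needs nearly continuous pairing through the seed and central region, and these passengers are mutated at several positions. Any remaining microRNA-like repression would require both appreciable passenger loading and a surviving seed match, and would usually be weak. The two hairpins also have different passengers, so agreement between them would argue further against distortion. The guides themselves have the sense sequence and cannot pair with sense RNA at their target sites.

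The obvious reading therefore holds. The measured increase should approximate, within experimental error, the fold change caused by 80% antisense depletion alone.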